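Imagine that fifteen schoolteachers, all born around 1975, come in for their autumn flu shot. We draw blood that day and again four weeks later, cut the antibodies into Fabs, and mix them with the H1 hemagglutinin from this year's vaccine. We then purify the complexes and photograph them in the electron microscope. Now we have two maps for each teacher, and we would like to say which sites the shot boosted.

Each Fab in those pictures is a survivor, which held on with one binding site throughout purification. If it dissociates at 0.001 per second, only about a sixth of its complexes last half an hour, and adding more Fab beforehand won't slow that decay. A memory B cell, however, holds on with many receptors. So the shot can boost a childhood antibody that never appears on our maps.

Where might we see it? We should look on something like the strain that primed it. For these teachers, add one H1 from 1977–1986 and another from around 1999. Run both blood draws against each protein separately, because the strains look identical in stain. You need that first draw on the old proteins to tell boosting from leftover immunity. Compare the dates within each protein, then pool every site that appeared or increased.

The direct evidence here is slim, the purification explanation is untested, and we don't know how often sites are missed within H1. So check the extra sites by competition assays on paired sera, and call the blank ones undetected.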